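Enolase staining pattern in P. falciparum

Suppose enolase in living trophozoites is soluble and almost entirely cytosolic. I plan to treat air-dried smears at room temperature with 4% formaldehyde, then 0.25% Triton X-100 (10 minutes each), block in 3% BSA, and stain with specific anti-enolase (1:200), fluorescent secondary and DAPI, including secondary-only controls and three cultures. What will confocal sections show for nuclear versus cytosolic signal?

I start with a soluble dimer of roughly 100 kDa, and ask whether anything here could move much of it into the nucleus. Drying on glass flattens the cell and damages membranes, so that is my main candidate. But drying also quickly immobilises protein, and when the smear is rewetted, the liquid is already fixative. There is a short interval for movement before crosslinks form. To make the nucleus rival the cytosol, a large amount would have to enter and stay there, and I see no strong reason for enolase to concentrate on chromatin. A little leakage is plausible, but wholesale relocation is unlikely.

Next I consider selective loss. Ten minutes of formaldehyde is a light fixation, and Triton and the washes will remove protein that escaped crosslinking. That could dim the cytosol and make a trace nuclear pool look more important. However, detergent comes after fixation, and the crowded cytoplasm offers plenty of crosslinking partners. Starting from an almost entirely cytosolic pool, I would need nearly complete and very selective extraction to reverse the contrast. Formaldehyde may mask some epitopes, but it should do so in both compartments.

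BSA and DAPI should not relocate fixed protein, and the secondary-only slides cover secondary sticking and autofluorescence. The mountant and optics matter a little more. A flattened nucleus only a micrometre or two across is not much thicker than a confocal section, so neighbouring cytosol will contribute some light over the DAPI signal, especially at its edges.

I expect predominantly cytosolic staining, with a distinctly dimmer nucleus and a dark food vacuole around the haemozoin. I would measure the nuclear centre in single sections and would not treat faint overlap as a nuclear pool. Strong nuclear enrichment would be unexpected, and I would check it in cells fixed in suspension without drying.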